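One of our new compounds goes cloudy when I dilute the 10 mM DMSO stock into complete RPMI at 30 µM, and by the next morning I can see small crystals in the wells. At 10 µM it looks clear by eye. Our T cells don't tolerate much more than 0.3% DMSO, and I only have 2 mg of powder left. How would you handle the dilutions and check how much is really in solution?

I'd cap the series at 10 µM for now and treat even that as unconfirmed, since clear wells can hide fine precipitate. Overnight crystals mean 30 µM exceeds its solubility, so better mixing alone is unlikely to rescue it.

Make serial dilutions in DMSO at 1,000 times the final concentration, then add each directly to warm complete medium while vortexing. That gives 0.1% DMSO throughout, including the vehicle control. Avoid intermediate dilutions in PBS or serum-free medium, where it will crash out more readily.

To measure solubility, prepare 200 µL each at 1, 3, 10 and 30 µM in cell-free complete medium, in duplicate. This needs only a few microliters of stock, so keep the powder dry. Sample immediately and after 24 hours at 37°C, spin at about 16,000 g for 15 minutes, and mix supernatant with three volumes of acetonitrile. Spin again and run HPLC-UV or LC-MS against matrix-matched standards. Extract an unspun sample too, as loss from both suggests degradation or sticking to plastic. The result includes protein-bound compound. Avoid filters, which can adsorb it.

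Without HPLC, microscopy and turbidity at 600 to 650 nm give a rough ceiling. If you need higher doses, try hydroxypropyl-beta-cyclodextrin with its own vehicle control, or ask your chemist about a salt form.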